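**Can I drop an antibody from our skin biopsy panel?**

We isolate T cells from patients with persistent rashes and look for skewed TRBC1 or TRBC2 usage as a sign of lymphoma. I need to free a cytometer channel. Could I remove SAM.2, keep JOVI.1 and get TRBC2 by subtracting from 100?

Your cells come from patients who may have lymphoma, which makes subtraction unsafe. A tumor can lose its surface receptor and display neither chain, and you would label it TRBC2+. TRBC1 staining alone can also create spurious dim subsets in people without any T cell cancer. Staining both chains resolves these, so find another channel to free. Subtraction is only a fallback for healthy, resting cells with two clean TRBC1 peaks.

Check your TRBC2 reagent too. SAM.2 can leave dim positives among the negatives, and dividing by the two single-positive populations still gives a low answer. This does not happen in every laboratory, so test it yourself:

1. Run several healthy blood samples through your tissue processing and full panel.
2. Select live, single CD3+TCRγδ− lymphocytes.
3. Look for two well-separated clusters, around 1–2% double positives and at most about 3% double negatives.
4. If separation is poor, evaluate JX1.1 or KFNM.

For biopsies, report all four quadrants as percentages of αβ T cells, and examine suspicious CD3-negative populations separately.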